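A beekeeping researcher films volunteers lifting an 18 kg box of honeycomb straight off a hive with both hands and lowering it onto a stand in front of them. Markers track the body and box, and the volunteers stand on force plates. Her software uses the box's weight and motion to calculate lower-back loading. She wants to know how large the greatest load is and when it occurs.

**Which parts of her curve deserve the least trust?**

The first and last quarters of handling are the weakest. Weight passes gradually between hive, hands and stand, whereas her calculation switches it on and off at once. Spinal peaks usually fall near these exchanges. They tend to be exaggerated, by as much as roughly 25%, and displaced towards pickup or placement.

**How can she screen the recordings she already has?**

She should plot the vertical pelvis residual, the fictitious force that balances the model against the plates. Its maximum should be under 5% of the maximum net external force, and its root-mean-square (RMS) under 5% of that force's RMS. The maximum matters most, because a well-modelled middle dilutes errors in any whole-phase average. Back loads that coincide with spikes are suspect.

**What would settle her question?**

She should fit six-axis load cells to the grips, record them alongside the plates, and apply those loads in laboratory coordinates with the box's mass removed. Laboratories disagree about the bias, so comparing both versions will show whether it affects her task.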